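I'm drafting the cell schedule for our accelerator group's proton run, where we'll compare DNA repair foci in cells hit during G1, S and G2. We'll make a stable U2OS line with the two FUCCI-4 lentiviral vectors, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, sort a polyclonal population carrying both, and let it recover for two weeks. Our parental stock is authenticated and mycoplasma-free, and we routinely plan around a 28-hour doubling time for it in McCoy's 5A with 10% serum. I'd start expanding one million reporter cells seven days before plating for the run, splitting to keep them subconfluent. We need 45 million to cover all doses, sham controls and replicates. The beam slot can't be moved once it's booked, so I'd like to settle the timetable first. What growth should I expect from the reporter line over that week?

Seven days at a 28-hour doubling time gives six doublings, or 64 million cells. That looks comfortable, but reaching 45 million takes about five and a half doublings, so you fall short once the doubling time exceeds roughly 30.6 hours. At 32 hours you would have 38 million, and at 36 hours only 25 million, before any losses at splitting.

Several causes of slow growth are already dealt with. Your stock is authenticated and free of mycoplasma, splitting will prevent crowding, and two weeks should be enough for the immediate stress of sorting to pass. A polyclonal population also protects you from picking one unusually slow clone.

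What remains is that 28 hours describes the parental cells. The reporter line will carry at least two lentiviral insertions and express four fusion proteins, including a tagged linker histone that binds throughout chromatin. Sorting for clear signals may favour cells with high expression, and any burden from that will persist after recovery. Which of the four is most likely to impose that burden, and do you need it? The Cdt1, Geminin and SLBP reporters are fragments that are destroyed every cycle. H1-Maroon1 is a structural chromatin protein that stays on the DNA, so a steady excess could interfere with replication or division. It might also alter the chromatin in which you are counting repair foci. Its job is to show mitotic condensation, and the other three already distinguish G1, S and G2.

With that fusion present, I would treat growth well below the parental rate as a real risk, though I can't put a number on it. Since you have not made the line yet, delete H1-Maroon1 from the SLBP vector before packaging and sort on the remaining three colours. Count that line beside the parental cells over two passages late in recovery, using your real splitting routine. Then set the starting number from the measured yield, and book the slot once it clears 45 million with room to spare.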